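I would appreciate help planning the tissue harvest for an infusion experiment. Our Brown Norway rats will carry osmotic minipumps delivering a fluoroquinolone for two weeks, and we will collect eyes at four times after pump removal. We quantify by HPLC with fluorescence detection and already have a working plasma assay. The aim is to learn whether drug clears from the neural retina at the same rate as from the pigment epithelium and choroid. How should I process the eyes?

Make clean separation your priority. Fluoroquinolones bind melanin, so pigment left on freshly dissected retina can supply most of its apparent drug late in washout. Both layers would then seem to clear slowly.

1. Tap the aqueous and vitreous right after euthanasia, with the eyes in place.
2. Put each enucleated eye into 2 mL of 10% neutral buffered formalin at room temperature. Stop at 90 minutes, when the layers are firm but not yet brittle.
3. Blot, cut away the front, remove lens and vitreous, and quarter the remainder. Release the retina at the optic nerve and ora serrata, remove dark flecks, and collect the pigmented layer separately. Verify separation in sections.
4. Weigh and extract. Try ethanol:water (4:1) with 100 mM ammonium hydroxide on drug-loaded melanin beforehand.

Most drug should survive fixation, but experience is narrow, and some fluoroquinolones have amines that react with formaldehyde. First pilot early and late times, fixing one eye per rat and leaving its partner fresh. Calculate 100 × fixed/fresh concentration for the combined posterior layers, remembering that this can hide loss from retina alone.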